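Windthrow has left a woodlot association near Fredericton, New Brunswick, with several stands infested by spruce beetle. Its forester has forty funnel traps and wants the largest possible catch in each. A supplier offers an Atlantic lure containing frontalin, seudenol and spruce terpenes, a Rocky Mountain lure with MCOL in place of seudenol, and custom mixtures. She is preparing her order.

**1. Which bait is the strongest candidate?**

She should order MCOL, seudenol and spruce terpenes with no frontalin, because that mixture mirrors what eastern beetles emit.

**2. Why not trust the Atlantic label?**

Even an established regional product can mismatch local pheromones. Using it could forfeit three quarters or more of the attainable catch.

**3. How can she confirm the choice?**

The evidence is geographically narrow, so she should run both stock lures beside the custom mixture, with and without frontalin, in randomized blocks with equal terpenes. That also reveals whether omitting frontalin itself helps.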